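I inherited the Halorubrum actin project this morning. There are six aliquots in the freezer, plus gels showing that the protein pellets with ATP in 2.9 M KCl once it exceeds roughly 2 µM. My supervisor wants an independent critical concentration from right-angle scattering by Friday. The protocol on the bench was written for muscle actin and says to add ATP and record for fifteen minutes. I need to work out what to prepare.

Those pellets don't guarantee me a signal, since this kind of actin can stay invisible to scattering without crowding. I'll try my top concentration with and without 17.6% PEG 8000, reading three hours after adding 3 mM MgATP at 37 °C. That recipe rests on one protein, so I'll adjust it until ATP stands clear of ADP and protein-free controls, without crystals. If PEG proves necessary, I'll titrate in it around 2 µM, subtract PEG blanks and find where the plateau readings start rising. Crowding could move that breakpoint, so I'll compare it with the PEG-free gels.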